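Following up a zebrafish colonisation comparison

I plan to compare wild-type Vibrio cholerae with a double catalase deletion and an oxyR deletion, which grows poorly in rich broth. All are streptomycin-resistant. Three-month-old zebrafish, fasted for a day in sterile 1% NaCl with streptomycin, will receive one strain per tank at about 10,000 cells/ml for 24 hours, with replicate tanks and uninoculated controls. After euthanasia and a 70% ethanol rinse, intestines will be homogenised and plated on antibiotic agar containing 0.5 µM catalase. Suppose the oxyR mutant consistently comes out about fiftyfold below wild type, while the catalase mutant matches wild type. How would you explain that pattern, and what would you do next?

Colony counts reflect cells that reached the gut, persisted and then grew on agar. An oxyR mutant could colonise normally yet plate poorly because of peroxide in the medium. However, 0.5 µM catalase is roughly 0.1 mg/ml, ample if added to cooled agar, so a fiftyfold plating loss is unlikely.

Poor survival in the water could also lower counts. To explain the whole gap, exposure would need to fall by something like fiftyfold, early enough to limit uptake. Saline lacks the peroxide-generating components of rich broth and suits V. cholerae, so a modest contribution is more plausible than such a collapse.

Slow growth is the larger consideration. Fiftyfold is only about six doublings, which a poorly growing strain could lose over 24 hours without any host-specific defect.

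The likeliest reading is a real reduction in intestinal numbers through OxyR functions beyond the two catalases, which are dispensable here. Impaired handling of endogenous peroxide through a peroxiredoxin, or of iron, could explain both the broth and gut phenotypes, so the result does not establish killing by host oxidants. Next, complement oxyR and compare early and late gut counts, sampling tank water on catalase agar alongside. Similar initial uptake followed by divergence, corrected by complementation, would support a growth or persistence defect.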